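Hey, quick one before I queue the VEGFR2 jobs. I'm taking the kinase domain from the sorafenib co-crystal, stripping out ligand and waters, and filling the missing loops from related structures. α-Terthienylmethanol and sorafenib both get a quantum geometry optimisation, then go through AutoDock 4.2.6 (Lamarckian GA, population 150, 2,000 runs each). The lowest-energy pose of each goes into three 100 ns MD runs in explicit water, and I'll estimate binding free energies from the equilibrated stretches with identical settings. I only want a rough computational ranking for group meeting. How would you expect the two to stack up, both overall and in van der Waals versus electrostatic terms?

Your scores will mostly respond to how much ligand surface is buried against protein, plus hydrogen bonds, minus the cost of desolvation. Sorafenib has 32 heavy atoms and spans the hinge and the DFG-out back pocket, with hydrogen bonds to Cys919, Glu885 and Asp1046. α-Terthienylmethanol has 17, comprising three hydrophobic rings and a hydroxymethyl group, so it can fill only part of that site.

One concern is that the receptor is already moulded around sorafenib, which flatters it. To reverse the ranking, though, another conformation would have to compensate for about half the atoms and most of the hydrogen bonds. That is unlikely, so the bias mainly affects the size of the gap.

The other is that almost any flat, greasy molecule scores favourably in a kinase pocket. If α-terthienylmethanol did not inhibit VEGFR2 at all, you could still see a negative energy and a pose lasting 100 ns. That limits claims about activity, but it doesn't hurt a rough computational ranking.

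Expect sorafenib to win clearly in both docking and the MD estimates. As rough guesses, AutoDock might give −10 to −12 kcal/mol against −6 to −8, with a wider gap by MM/GBSA or MM/PBSA. Van der Waals should be the main favourable term for both, and substantially larger for sorafenib. Sorafenib should also have stronger electrostatics, largely offset by polar desolvation, while the terthienyl's single hydroxyl contributes little. Queue the jobs, and present the numbers as relative scores.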